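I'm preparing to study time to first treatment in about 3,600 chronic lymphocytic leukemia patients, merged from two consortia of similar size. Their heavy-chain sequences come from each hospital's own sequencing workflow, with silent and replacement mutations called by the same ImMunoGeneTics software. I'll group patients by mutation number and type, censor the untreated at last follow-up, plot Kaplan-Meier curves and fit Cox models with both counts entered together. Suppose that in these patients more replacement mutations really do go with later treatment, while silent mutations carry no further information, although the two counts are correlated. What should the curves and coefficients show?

Groups with more replacement mutations should stay untreated longer, giving higher Kaplan-Meier curves. Curves grouped by total or silent count should separate in the same direction. In the joint Cox model, expect a negative replacement coefficient (hazard ratio below 1) and a silent coefficient near zero (hazard ratio near 1).

Silent mutations look favourable alone because they track replacements, and adjustment removes that borrowed association. Correlation widens the confidence intervals, but 3,600 patients should ordinarily separate the effects.

Could differing sequencing workflows distort this? They would need to miscount substantially, in a way tied to outcome or mutation type. With shared software reading a dominant clonal sequence, discrepancies should be small beside the differences between patients.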